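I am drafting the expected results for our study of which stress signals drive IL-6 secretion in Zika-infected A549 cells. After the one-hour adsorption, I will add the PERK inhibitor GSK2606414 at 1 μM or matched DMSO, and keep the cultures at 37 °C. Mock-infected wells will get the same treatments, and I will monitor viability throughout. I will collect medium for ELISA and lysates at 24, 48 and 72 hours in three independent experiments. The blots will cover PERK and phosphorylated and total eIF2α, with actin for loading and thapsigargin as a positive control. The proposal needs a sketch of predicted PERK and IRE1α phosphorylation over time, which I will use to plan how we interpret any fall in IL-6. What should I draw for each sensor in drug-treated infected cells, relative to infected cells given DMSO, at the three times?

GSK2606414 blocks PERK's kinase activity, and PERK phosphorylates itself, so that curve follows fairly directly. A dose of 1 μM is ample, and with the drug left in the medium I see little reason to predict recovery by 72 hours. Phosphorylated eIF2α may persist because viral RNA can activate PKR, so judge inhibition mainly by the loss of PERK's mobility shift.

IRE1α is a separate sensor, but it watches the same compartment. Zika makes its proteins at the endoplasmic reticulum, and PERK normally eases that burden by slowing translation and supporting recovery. That link means the drug could move both curves, but it cannot fix the direction, since a kinase inhibitor may do more than remove this relief. Here the guide has to be the limited experimental evidence on the compound in Zika-infected A549 cells: IRE1α phosphorylation holds at 24 hours, then is partly lowered at 48 and 72. The cause is unsettled, and the pattern may not extend to other systems.

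I would therefore sketch PERK as blocked throughout, with IRE1α matching infected DMSO controls at 24 hours and dropping part of the way towards mock at the two later times.

None of your current blots reports on IRE1α, so probe its phosphorylated and total forms in all three sets of lysates. Checking only the first could make the drug look selective. If the late drop appears, do not count on a lower dose to separate the effects, and test attribution with PERK knockdown. Until then, describe any late fall in IL-6 as an inhibitor effect that occurred while both sensors were suppressed.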